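Someone trimming an RNA naturally assumes that once its fold breaks, further cuts are futile. Yet a shorter fragment can fold correctly again, probably because it has shed the loose strands of severed helices, which were pairing with the wrong partners.

Likewise, replacing some serines in a cluster can leave a protein stuck in a complex, while replacing them all restores release, probably by weakening binding. The mechanisms differ, but in both cases a larger loss restores what a smaller one spoils.

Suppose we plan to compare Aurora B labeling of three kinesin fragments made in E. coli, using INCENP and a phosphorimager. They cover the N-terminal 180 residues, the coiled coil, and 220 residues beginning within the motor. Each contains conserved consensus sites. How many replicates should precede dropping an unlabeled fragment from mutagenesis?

The third fragment, like the half-trimmed RNA, carries a severed structure. Should that misfold and conceal its sites, every replicate will agree, and the motor will be wrongly discarded. Such a fragment can show no labeling although a piece within it labels efficiently. How commonly is unknown.

Vary the boundaries before adding repeats. Make a nested piece of about 120 residues around each cluster in or beside the motor, preferably cutting in loops. Record solubility, and advance the region if any piece shows reproducible, kinase-dependent labeling. Drop it, provisionally, only when short, soluble versions also fail. Mutate conserved sites from every positive region, even when the N-terminus outshines them.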